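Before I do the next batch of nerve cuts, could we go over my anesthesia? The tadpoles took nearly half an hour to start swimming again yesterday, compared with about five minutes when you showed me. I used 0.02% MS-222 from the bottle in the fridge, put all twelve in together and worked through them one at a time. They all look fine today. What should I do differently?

Anesthetize them one or two at a time. Your 0.02% is a standard dose, but with all twelve in together, the later ones sat in it for most of the session, and longer exposure slows recovery. Since they all look fine today, lasting harm is unlikely.

For the next batch:

1. Make fresh working solution in rearing water and check that the pH is 7 to 7.5, adjusting with bicarbonate, because MS-222 is acidic.
2. Let it reach rearing temperature. If you used it straight from the fridge, the cold probably contributed.
3. Set up your tools first, then put one tadpole in. Start once it stops responding to a gentle tail touch, usually within a few minutes.
4. Add the next as you start cutting, aiming for under about five minutes of exposure each, and keep the one you're working on wet.
5. Rinse each immediately and move it to clean rearing water. Expect swimming in five to ten minutes, and check for a heartbeat in any that lag.

Time the first two before doing the rest. If they're still slow after a short exposure, check the dilution and remake the stock from powder.

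Give any shams the same exposure, and note yesterday's long anesthesia in your records in case that batch turns out to differ.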